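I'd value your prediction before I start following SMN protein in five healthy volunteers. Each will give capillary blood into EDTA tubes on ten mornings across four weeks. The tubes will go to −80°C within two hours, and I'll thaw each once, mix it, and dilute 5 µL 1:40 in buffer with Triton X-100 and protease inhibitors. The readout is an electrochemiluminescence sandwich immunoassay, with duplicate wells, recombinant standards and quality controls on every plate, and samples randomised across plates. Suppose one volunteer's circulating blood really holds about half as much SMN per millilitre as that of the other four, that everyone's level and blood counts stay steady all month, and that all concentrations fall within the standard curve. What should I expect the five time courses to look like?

Let's follow what reaches the well. SMN in blood is mostly inside cells, and freezing followed by Triton releases it, so we are measuring total SMN per volume of collected blood. We then need to ask whether that blood represents the circulation equally well in everyone.

A finger prick can add tissue fluid, and platelets can stick at the wound or form small clots. Could that hide a twofold difference? We would need the other four volunteers' samples to lose about half their SMN consistently while the low volunteer's did not. With free-flowing, promptly mixed blood, we would expect shifts of roughly a few percent to perhaps fifteen percent. Any shared bias cancels in the ratio, and the variable part adds scatter. Hard squeezing or a clot might produce an isolated low point.

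We are also comparing lysed blood with recombinant standards, which may be recovered differently. That could shift the absolute concentrations, but everyone has the same type of matrix, diluted fortyfold, so a large person-specific effect is unlikely. Each tube also gets similar handling and one thaw, and randomisation keeps plate differences from posing as trends.

We should therefore expect five essentially flat time courses, with visit-to-visit scatter of roughly 10–20%. Four will sit in an upper band, separated by whatever real differences those volunteers have, and the fifth will run at about half their level throughout the month. An occasional point may stray, but the ten-visit means should show the twofold difference clearly.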